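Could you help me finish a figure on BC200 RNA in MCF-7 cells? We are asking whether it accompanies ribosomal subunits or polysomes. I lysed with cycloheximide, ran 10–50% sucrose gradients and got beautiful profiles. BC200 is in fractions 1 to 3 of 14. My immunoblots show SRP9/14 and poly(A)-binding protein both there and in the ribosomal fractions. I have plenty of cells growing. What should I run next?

What catches my eye is that known BC200 partners reach the ribosomal fractions without it. Both bind other RNAs, so this proves nothing, but BC200 may be detaching during preparation. A spin of about 16 hours will show whether the light RNA still runs with its partners.

If it is detaching, the deciding factor is formaldehyde dose. The gentle fixation used for translation factors can still lose the RNA, and you may need around 2%. That figure rests on narrow evidence, so test 0, 0.5, 1, 2 and 3%.

1. For each dose, give two 80% confluent 15 cm dishes 100 µg/mL cycloheximide for 5 minutes, and include it thereafter.
2. Rock for 10 minutes at room temperature in serum-free medium with methanol-free formaldehyde. Add glycine to 100 mM, harvest promptly and wash in cold PBS.
3. Suspend in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors. Add Triton X-100 and deoxycholate to 0.5% each.
4. Sonicate on ice with five 10-second microtip bursts at roughly 30% output. Fixed cells need this, and their polysomes survive.
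5. Microcentrifuge cold for 10 minutes, filter at 0.45 µm and run your gradients.
6. Combine 400 µL per fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour at 42°C and another at 55°C, then purify RNA. Heat immunoblot aliquots at 95°C for 15 minutes.
7. Divide BC200 signal from 40S downward by its total. Adopt the dose where this stops rising, or the highest giving efficient lysis. Expect broad peaks and identify them by rRNA.

Verify that the partners track BC200, eIF3 remains concentrated at 40S and an unrelated small RNA stays light. Confirm without fixation by pulling down aptamer-tagged BC200 beside the aptamer alone and blotting for ribosomal proteins. Label the figure as comigration, because fixation can both miss contacts and trap bystanders.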